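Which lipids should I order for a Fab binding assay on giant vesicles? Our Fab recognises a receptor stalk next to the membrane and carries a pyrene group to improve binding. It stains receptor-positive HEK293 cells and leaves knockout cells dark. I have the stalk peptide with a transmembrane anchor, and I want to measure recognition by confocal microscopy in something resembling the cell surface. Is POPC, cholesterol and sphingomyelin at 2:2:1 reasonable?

Yes, but order DSPE-PEG2000 too. Aromatic conjugates can stick to bare, cholesterol-rich bilayers without any epitope, even when knockout cells stay dark, probably because cells have a protective glycocalyx. Substitute for that coat with 3 mol% PEG-lipid, alongside 38.8% POPC, 38.8% cholesterol and 19.4% sphingomyelin. That figure rests on one Fab, so titrate 0–5 mol% in peptide-free vesicles at your working Fab concentration. Keep the lowest level at which the conjugate matches unmodified Fab's background. Then incorporate your stalk peptide and confirm that staining requires it.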